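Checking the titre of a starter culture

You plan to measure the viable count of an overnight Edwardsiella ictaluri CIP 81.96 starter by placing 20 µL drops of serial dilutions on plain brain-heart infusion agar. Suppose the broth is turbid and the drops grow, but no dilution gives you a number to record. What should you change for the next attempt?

Change the agar first. On plain brain-heart infusion agar, CIP 81.96 grows in patches, however healthy the broth culture is. Bovine liver catalase restores colonies that you can count.

Cool a fresh batch of autoclaved agar to 45–50 °C, mix in freshly filter-sterilized catalase to 100 U/mL, and pour straight away. Spot new dilutions, incubate overnight at 30 °C, and look again at 48 hours. Multiply the average colonies per drop by the dilution factor, divide by 0.02 mL, and record that titre in colony-forming units per millilitre.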